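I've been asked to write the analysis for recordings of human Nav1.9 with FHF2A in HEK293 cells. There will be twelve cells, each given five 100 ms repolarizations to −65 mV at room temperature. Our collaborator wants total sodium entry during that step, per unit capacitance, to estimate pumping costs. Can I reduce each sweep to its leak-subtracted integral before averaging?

An integral merges everything that flows, and would exaggerate any single process I named it after. Here it will contain the tail, the FHF-mediated resurgence peaking at about 2 ms, and a slow, lasting current that needs no FHF and is probably window current. As a measure of resurgence, it would be too large.

That error requires attributing the sum to one component, though, and the request is for all the sodium. An ion costs the same to pump out whichever gating process admitted it, so the slow current belongs in the answer. I'll integrate the whole step, divide by capacitance, average the five sweeps within each cell, and report total entry across twelve cells.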